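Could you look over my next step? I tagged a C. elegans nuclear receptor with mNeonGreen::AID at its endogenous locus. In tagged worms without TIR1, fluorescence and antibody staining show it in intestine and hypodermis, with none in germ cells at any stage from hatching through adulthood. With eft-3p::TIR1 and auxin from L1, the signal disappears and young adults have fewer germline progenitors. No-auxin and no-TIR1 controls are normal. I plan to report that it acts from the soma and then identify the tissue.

Your receptor is absent from germ cells for the entire treatment, which makes this straightforward. The eft-3p driver can mislead when a target is also present in the germ line, because it may degrade that pool too. Reports on this are mixed, so such targets need their germline levels checked directly. Your imaging and staining already show that there is no germline pool to lose.

Go ahead and report non-autonomous action, showing the expression time course alongside your controls. Then deplete separately in intestine and hypodermis, and count progenitors as before.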